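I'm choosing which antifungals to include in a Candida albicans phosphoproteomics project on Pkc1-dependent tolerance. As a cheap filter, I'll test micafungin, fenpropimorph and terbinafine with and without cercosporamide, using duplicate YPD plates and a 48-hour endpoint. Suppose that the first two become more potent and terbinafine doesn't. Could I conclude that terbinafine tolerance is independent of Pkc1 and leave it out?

You would be letting a probe's success in two mixtures vouch for it in a third. Those successes show that it is active. But every new mixture is another opportunity for one ingredient to interfere with the other, and interference can look just like an irrelevant target.

The pattern you describe is what cercosporamide can produce even though genetics links Pkc1 to terbinafine tolerance. It is even reported to rescue hypersensitive mutants from terbinafine, perhaps through an inactivating interaction. Fenpropimorph offers no assurance, despite also blocking ergosterol synthesis. Your filter would probably discard a drug that belongs in the project.

Make the terbinafine decision with staurosporine, which is less selective but does enhance this drug. A useful reference dose is 37.5 ng/mL, though you should titrate to the most your strain can take while retaining about 90% of its growth. For each pairing, inspect the inhibitory antifungal concentrations for better growth with the inhibitor, which signals antagonism. Keep terbinafine on your list if staurosporine lowers its MIC80, the lowest concentration reducing growth by 80%.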